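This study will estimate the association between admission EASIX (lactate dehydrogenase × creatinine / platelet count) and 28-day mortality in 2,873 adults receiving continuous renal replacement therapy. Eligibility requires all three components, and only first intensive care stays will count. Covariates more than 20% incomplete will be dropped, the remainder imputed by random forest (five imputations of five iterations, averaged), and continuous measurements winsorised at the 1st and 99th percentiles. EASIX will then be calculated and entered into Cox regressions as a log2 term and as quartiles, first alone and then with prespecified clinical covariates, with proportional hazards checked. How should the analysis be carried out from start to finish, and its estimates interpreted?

Let's begin with what moves the hazard ratio: whether patients with higher EASIX die sooner than others still at risk. If the score carried no information, we would see overlapping quartile curves and ratios near 1. Could our processing manufacture something else?

Winsorising touches about 2% of each component's values, without reference to outcome. It barely changes quartile membership, and the logarithm already tames the tails. It could shift the slope slightly, but a material change would require a few extreme patients to drive the association, which an uncapped rerun would reveal.

Imputation never touches EASIX, because all three components are required, so it cannot create the crude association. Averaging five imputations does understate uncertainty and may leave some residual confounding. With retained covariates at most 20% incomplete, the effect on our EASIX estimate is probably small. Fitting each dataset separately and pooling by Rubin's rules is preferable, and we should note whether any key severity measure was dropped.

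So we can proceed essentially as planned. We select first stays, document exclusions, drop the overly incomplete covariates, impute, winsorise and calculate EASIX in consistent units. We define time zero and follow patients to death or day 28, entering them at therapy initiation if the clock starts at admission. We then draw quartile survival curves and fit crude and adjusted Cox models, using log2 EASIX and quartiles separately. Finally, we check Schoenfeld residuals and linearity, reporting period-specific ratios if hazards are clearly not proportional.

We read the log2 hazard ratio per doubling of EASIX, so an illustrative 1.15 means a 15% higher death rate at any given moment. Quartile ratios compare each group with the lowest. Adjusted ratios above 1, with intervals excluding 1, support a prognostic association beyond the included covariates in treated patients with all three measurements, without establishing causation.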